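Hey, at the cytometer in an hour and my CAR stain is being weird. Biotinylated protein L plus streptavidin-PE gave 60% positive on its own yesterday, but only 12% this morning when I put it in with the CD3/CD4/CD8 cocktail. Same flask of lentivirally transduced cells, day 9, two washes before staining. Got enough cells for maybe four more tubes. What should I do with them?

Stain sequentially, with protein L first. It binds many kappa light chains, including those on mouse antibodies, so your cocktail most likely soaked it up. A real drop from 60% to 12% overnight is very unlikely with lentiviral cells.

Wash three times in cold PBS with BSA, avoiding serum and Fc block, since immunoglobulin can compete too. Add protein L at yesterday's amount (typically 1 microgram per million cells) for 20 minutes at 4°C and wash twice, or three times if you can. Then add streptavidin-PE and the cocktail for 15 minutes, wash and run. That will just about fill your hour.

I'd use the four tubes like this:

- Tube 1 gets protein L, then streptavidin-PE alone, repeating yesterday's stain.
- Tube 2 gets protein L, then streptavidin-PE plus cocktail, and is your real sample.
- Tube 3 gets streptavidin-PE plus cocktail without protein L, to set the gate.
- Tube 4 stays unstained on ice as your spare.

If tubes 1 and 2 both come back near 60%, you're done. If only tube 2 is low, check compensation first, particularly with FITC or PE tandems in the panel, using tube 1 as your PE single stain. If that looks right, use the spare for three separate steps, washing between protein L, streptavidin-PE and the cocktail.

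If both are low, suspect medium carryover or a reagent problem, and restain the spare with extra washes and fresh protein L. Should the combination still fail while tube 1 works, take CAR percentage from tube 1 and CD4/CD8 from tube 3, since a day 9 culture should be nearly all T cells.

For future panels, labeled target antigen or an antibody against your scFv linker avoids this competition.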